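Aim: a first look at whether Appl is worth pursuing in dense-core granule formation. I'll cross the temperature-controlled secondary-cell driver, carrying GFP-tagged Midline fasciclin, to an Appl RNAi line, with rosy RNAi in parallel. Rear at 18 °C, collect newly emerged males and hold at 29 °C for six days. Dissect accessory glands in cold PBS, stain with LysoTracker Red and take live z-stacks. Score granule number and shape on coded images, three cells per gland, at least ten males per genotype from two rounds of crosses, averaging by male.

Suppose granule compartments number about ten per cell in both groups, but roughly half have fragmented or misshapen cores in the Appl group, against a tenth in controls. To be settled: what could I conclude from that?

With a single hairpin, I have to consider whether another gene is being silenced. The rosy control covers the driver, the temperature shift and engagement of the RNAi machinery, but not targets peculiar to the Appl sequence. To explain this result, though, an unintended target would have to be expressed in secondary cells, be knocked down substantially and affect core shape while sparing compartment number. That is possible, but less likely than an effect of the intended target, a membrane protein that travels through the secretory pathway. It limits how firmly I name the gene without undermining a first look.

I also wonder whether the GFP tag, cold dissection or staining could distort the cores. These might contribute to the abnormal tenth in controls, but both groups share them, and I see no good reason for them alone to produce a fivefold difference on coded images. Since the tagged protein is my view of the core, what I am scoring is specifically how Midline fasciclin is organised within it.

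I would conclude that Appl is worth pursuing. Expressing this RNAi in adult secondary cells leaves compartment number about normal but raises abnormal cores from roughly 10% to 50%, pointing to a role in assembling or maintaining the core. Images at six days won't separate those two roles, and partial knockdown doesn't exclude a role in making compartments. My next step would be a second, non-overlapping hairpin or an Appl mutant to secure the attribution.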